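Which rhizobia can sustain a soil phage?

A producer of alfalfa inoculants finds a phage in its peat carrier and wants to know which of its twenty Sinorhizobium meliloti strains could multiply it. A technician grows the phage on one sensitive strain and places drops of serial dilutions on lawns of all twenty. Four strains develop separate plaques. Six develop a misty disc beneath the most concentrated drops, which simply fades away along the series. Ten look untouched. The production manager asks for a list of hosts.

The plates cannot yet classify the six strains with misty discs. A plaque appears only if successive rounds of infection spread far enough before the lawn matures, and a phage may lose that race while still releasing progeny. However, concentrated lysate can also mark a lawn without replicating, through lysis from without, abortive infection, depolymerases or bacteriocins. The deciding measurement is whether phage numbers rise in liquid culture.

1. Record every strain as plaques, zone only, or no effect. Reserve efficiency of plating for those with countable plaques.
2. Grow each zone-only strain to exponential phase, add about one phage per ten cells, and measure the starting titre. This small dose limits lysis from without and makes progeny easy to see above the input.
3. Shake for 24 hours at a suitable temperature, here about 30 °C. Include phage in sterile medium to track changes without cells, phage with its propagation strain to confirm activity, and each strain alone to reveal resident phages.
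4. Remove the bacteria and titrate on the propagation strain, since the test strain would not display plaques.
5. Calculate log10(final titre / starting titre), for which a value of 2 means a hundredfold rise. Perform at least two independent experiments, each in duplicate. Accept only a reproducible increase greater than titration error and any change in sterile medium, and repeat marginal cases.
6. Report either "amplified in broth without forming plaques" or "no amplification detected under these conditions". List the former as hosts and name the assay.

Often only a minority of such strains will amplify a phage, but those can multiply it a thousandfold or more. Evidence on how often this happens is thin and comes from other bacteria, so all six need testing. The value of testing strains with no zone is unknown. Whether the phage also suppresses growth of a production culture requires separate killing curves.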